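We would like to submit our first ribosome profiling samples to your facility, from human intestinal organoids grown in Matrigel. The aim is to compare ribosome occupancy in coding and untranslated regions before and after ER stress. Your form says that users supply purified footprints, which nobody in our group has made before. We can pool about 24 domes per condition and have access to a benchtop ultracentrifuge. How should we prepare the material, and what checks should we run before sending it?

We suggest RNase I digestion, a sucrose cushion and gel purification, piloted on spare organoids first. Twenty-four domes will often suffice, but measure the yield, aiming for 10 to 30 µg of total RNA per sample. Plan three independent replicates per condition, and confirm stress by XBP1 splicing.

Harvest quickly, because long Matrigel dissolution steps alter translation. Skip cycloheximide pretreatment, break up the domes in ice-cold PBS with 100 µg/mL cycloheximide, spin briefly, remove the gel layer, wash once and snap-freeze. Lyse by trituration in about 400 µL of 20 mM Tris pH 7.4, 150 mM NaCl, 5 mM magnesium chloride, 1 mM DTT, 1% Triton X-100, 100 µg/mL cycloheximide and 25 U/mL Turbo DNase. After ten minutes on ice, clarify at 20,000 g for ten minutes and save a tenth for RNA-seq.

Start with about 0.5 U of Lucigen RNase I per microgram of RNA for 45 minutes at room temperature, also testing half and double that. Units differ greatly between suppliers. Add SUPERase-In, then pellet through 1 M sucrose in the same salts, for example for one hour at 100,000 rpm and 4°C in a TLA-100.3. Sephacryl S-400 spin columns are a good alternative if you lack a suitable rotor.

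Extract with TRIzol, run a 15% TBE-urea gel and cut 26 to 34 nt using RNA markers. Elute overnight, precipitate with GlycoBlue and send on dry ice. Keep salt, enzyme-to-RNA ratio and gel window identical throughout, since each can change apparent UTR occupancy.

Expect few 3′UTR reads with RNase I. If these are a priority, mild micrococcal nuclease digestion in 350 mM KCl with 5 mM each of magnesium and calcium can retain more of these easily digested fragments, though you lose reading frame and they need not reflect translation. The salt effect varies between labs, so pilot it alongside 100 mM first.

Before sending, check that undigested RNA is intact, ideally with a RIN above 8, and run the footprints on a small RNA chip for size and yield. Confirm with us the minimum amount and who handles end repair and rRNA depletion. A gel band can be mostly rRNA, so request shallow pilot sequencing, looking in RNase I libraries for a 28 to 30 nt peak, clear periodicity and roughly 80% or more of mRNA reads in CDS.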